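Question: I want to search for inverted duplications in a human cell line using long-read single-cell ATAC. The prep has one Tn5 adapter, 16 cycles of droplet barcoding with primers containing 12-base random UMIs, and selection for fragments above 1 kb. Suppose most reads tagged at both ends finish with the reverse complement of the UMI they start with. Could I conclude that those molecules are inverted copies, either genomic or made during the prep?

Best answer: You would be inferring the structure of a whole molecule from its tips, and those tips are complementary by design. A strand like that can close briefly into a loop, and a polymerase can then copy a short terminal stretch while leaving the middle untouched.

In your library, the paired adapters would form the stem, the insert would be the loop, and the copied stretch would be the cell barcode and UMI. This is probably how matches arise, although the mechanism is inferred from read structure. Calling these reads rearrangements would give you false duplications, and calling them prep artifacts could cost about half your usable data.

So neither conclusion follows. With single-adapter Tn5 and droplet PCR, the ordinary dual-barcode product has the same UMI at both ends. Something like 80% is unsurprising, though that number is known from only one platform.

Let the alignment decide. A normal matched read has an insert that aligns once, and such reads should carry many different UMIs. An insert followed by its own reverse complement is a separate structure and often an artifact, so treat it as a candidate inverted duplication only if the same junction recurs in independent fragments from several cells. Keep the normal matched reads alongside the unmatched and single-barcode ones. Allow a few differences when calling a match, using within-cell UMI shuffles to set the limit, and use each matched read's two tag copies to correct sequencing errors.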